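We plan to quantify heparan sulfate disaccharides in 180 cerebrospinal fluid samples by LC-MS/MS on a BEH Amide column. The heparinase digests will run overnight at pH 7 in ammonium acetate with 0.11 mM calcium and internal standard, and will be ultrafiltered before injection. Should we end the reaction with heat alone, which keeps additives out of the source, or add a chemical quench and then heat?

Ask what each route leaves in the vial. An ingredient supplied for one stage travels into the next unless something removes it, and a trace can matter when the same equipment receives it over and over. A step that seems redundant may be there to deal with it.

Your heat will stop the enzymes, but free calcium survives heating and passes through the filter. BEH Amide columns reportedly lose separation quickly on such digests, even at your concentration. That is one laboratory's observation, and calcium is only the probable cause, but overlapping isomers could make your later samples read too high.

So take the second route, and make the quench EDTA, whose purpose is to protect the column. Once digestion is finished, add 5.3 µL of 50 mM stock per 100 µL, giving 2.5 mM. Seal, heat at 95 °C for 10 minutes, and centrifuge. Filter through 30 kDa regenerated cellulose, since polyethersulfone and polypropylene plates can leach PEG-like polymers, then add an equal volume of acetonitrile. If EDTA suppresses your signal substantially, keep it in the preparation and divert its elution window to waste.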